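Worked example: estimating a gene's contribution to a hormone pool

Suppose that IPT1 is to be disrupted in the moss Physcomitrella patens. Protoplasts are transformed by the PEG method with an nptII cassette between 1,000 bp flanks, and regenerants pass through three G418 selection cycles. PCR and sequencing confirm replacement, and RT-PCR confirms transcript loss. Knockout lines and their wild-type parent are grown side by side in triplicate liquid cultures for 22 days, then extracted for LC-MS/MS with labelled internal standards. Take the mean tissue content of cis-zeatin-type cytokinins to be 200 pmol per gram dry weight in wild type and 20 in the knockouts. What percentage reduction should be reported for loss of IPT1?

The direct calculation compares the amount lost with the wild-type starting value. The knockouts contain 200 − 20 = 180 pmol per gram less, and 180/200 × 100 gives a 90% reduction.

That figure would mislead if the difference came from the measurement or from something other than the gene. Poorer extraction or stronger ion suppression in knockout samples could lower the signal, but labelled internal standards experience the same losses and suppression as the hormones, so these largely cancel. Expressing the content per gram dry weight allows for differences in biomass and water content, and growing the cultures side by side gives them the same age and conditions.

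One might also wonder whether transformation caused an unrelated mutation. To explain this result, it would have to cut this particular hormone class about tenfold, and do so across the knockout lines. That is very unlikely, whereas the intended replacement and loss of transcript have both been confirmed. IPT1 also has a direct connection to the measurement, because it prenylates tRNA, whose breakdown releases cis-zeatin-type cytokinins.

The simple calculation therefore holds. Report that loss of IPT1 reduced the mean tissue content of cis-zeatin-type cytokinins by 90%, from 200 to 20 pmol per gram dry weight after 22 days, and give the variation among replicates alongside the means. The knockouts retain one tenth of the wild-type level.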